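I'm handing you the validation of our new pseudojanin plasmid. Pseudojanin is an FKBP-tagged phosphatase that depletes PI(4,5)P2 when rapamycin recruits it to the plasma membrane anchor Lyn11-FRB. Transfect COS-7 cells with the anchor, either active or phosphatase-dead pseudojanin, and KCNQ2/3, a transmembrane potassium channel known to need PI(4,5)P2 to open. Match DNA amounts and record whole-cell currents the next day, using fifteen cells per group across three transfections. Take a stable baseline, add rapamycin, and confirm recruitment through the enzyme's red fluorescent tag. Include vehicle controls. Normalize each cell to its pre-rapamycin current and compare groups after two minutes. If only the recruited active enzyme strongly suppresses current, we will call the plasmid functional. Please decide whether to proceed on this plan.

Before agreeing, I want to see whether anything between transfection and the final ratio could make a bad plasmid pass or a good one fail.

The cells first take up several plasmids, and not every cell gets all of them. However, a KCNQ current shows that the channel is present, red fluorescence shows the enzyme, and movement to the membrane shows the anchor. Each recorded cell accounts for its own components.

Overnight, the enzyme sits in the cytosol while the channel travels through the Golgi to the surface. I know that pseudojanin carries a Sac domain acting on PI4P as well as its 5-phosphatase, so unrecruited enzyme might reduce channel delivery or resting PI(4,5)P2. Active-enzyme cells could start with smaller currents, and normalization would conceal that. This would matter for a claim that the construct is inert before recruitment. My claim is only that recruitment suppresses an existing current, and a smaller stable baseline cannot produce a drop timed to rapamycin. If there were no usable current, I would see that before adding anything.

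At break-in, the pipette begins diluting the cytosol, and PI(4,5)P2 can run down. The stable baseline, vehicle group and dead enzyme would expose that, so it cannot plausibly pass as success. Rapamycin then arrives, inhibiting mTOR and bringing a bulky protein to the membrane. Both also happen with the dead enzyme, as would any direct drug effect on the channel.

Could two minutes be too short? Recruited 5-phosphatases generally suppress these channels within tens of seconds, so the window is comfortable. Fifteen cells per group across three transfections should easily resolve so large an effect. Suppression would not separately verify the Sac domain, but the function being validated is PI(4,5)P2 depletion, which this channel reports well.

None of these possibilities undermines the decision rule, and I am confident that strong suppression confined to the recruited active enzyme would mean the plasmid works. I will proceed with the plan as written.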